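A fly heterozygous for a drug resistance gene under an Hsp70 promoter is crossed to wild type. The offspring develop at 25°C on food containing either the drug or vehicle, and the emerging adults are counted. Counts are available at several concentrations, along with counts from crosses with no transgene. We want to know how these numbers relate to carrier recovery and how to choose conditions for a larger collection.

Suppose a vehicle vial yields N adults, half of them carriers. If the drug spares a fraction c of carriers and e of non-carriers, the drug vial yields N(c + e)/2. Relative survival is therefore R = (c + e)/2.

The non-carrier cross measures e. When e is zero, c = 2R, so an R well below one half means that carriers are dying.

Lowering the dose can raise c, but it risks raising e. Inducing Hsp70 supplies resistance protein only to carriers, so it can raise c alone. Basal expression may suffice for G418, puromycin or blasticidin yet fail for hph. The requirement also varies with insertion site, and the hph evidence covers only one, so measure it in your line.

Repeat the dose series with and without 30-minute shocks at 37°C on days 1, 3, 5 and 7 after setup. Heat can change N, so each treatment needs its own vehicle denominator. Choose the lowest dose giving e = 0 and R near 0.5, and verify survivors by PCR. Each vial should then supply Nc/4 carrier females.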